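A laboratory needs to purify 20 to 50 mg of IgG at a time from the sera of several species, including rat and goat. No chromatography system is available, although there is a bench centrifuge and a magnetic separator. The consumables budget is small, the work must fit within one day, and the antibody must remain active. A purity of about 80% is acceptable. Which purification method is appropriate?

Caprylic acid precipitation, followed by ammonium sulfate, is the best fit. It is cheap, needs only a centrifuge and works across species. Caprylic acid precipitates most other serum proteins while IgG stays dissolved and active, usually at 80% purity or better.

Start with about 5 mL of goat serum or 10 mL of rat serum. Add four volumes of 60 mM sodium acetate, pH 4.0, and adjust to pH 4.5. Add caprylic acid dropwise with vigorous stirring, using 25 µL per mL of diluted serum. Stir for 30 minutes at room temperature, spin at 10,000 g for 20 minutes (longer in a slower centrifuge) and filter the supernatant. The best dose varies with species, so first compare a few on small aliquots by gel.

Adjust to pH 7.4, chill and add ammonium sulfate to 45% saturation, about 0.28 g/mL. After an hour, spin, dissolve the pellet in 1 to 2 mL of PBS and desalt on a gravity or spin column. Allow about five hours altogether.

Thiophilic or MEP magnetic particles are a good alternative for frequent parallel samples, where reuse repays their cost. Protein G gives higher purity but is expensive at this scale, while protein A binds rat and goat IgG too poorly to be useful.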